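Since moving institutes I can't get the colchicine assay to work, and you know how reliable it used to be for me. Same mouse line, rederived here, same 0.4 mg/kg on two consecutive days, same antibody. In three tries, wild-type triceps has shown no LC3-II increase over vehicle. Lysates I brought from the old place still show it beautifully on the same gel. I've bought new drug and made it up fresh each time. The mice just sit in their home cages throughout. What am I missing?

My best bet is that your mice now need fasting to show a response, though sample preparation is a close second. Colchicine usually raises muscle LC3-II in fed mice, but not in every lab, and the reason isn't established, so test this in your new colony. Your old lysates clear the gel and antibody, but nothing before them. Compare old and new vehicle lanes for LC3-II and p62, normalized to total protein.

If both new groups are low, there may be little flux to trap. Chow, light cycle, room temperature and microbiota can all change with a move, and recent feeding suppresses muscle autophagy. Match your old harvest time relative to lights-on, and standardize food removal. If vehicle is already high, look for food restriction, cold or disturbance, and check that the vehicle is uncontaminated.

Next, blot the discarded pellets in SDS buffer. A different homogenizer, weaker detergent or harder spin can lose membrane-bound LC3-II. Extracting leftover frozen muscle directly in SDS tests this without new mice.

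New drug also leaves the dilution and delivery untested. Recheck the calculation against current weights, and confirm that your solution, diluted to 1 µM, disrupts microtubules in cultured cells within a few hours.

If those pass, run vehicle and colchicine in fed and fasted mice, three or four each with approval, harvesting 24 hours after the second dose. Fasting during treatment induces autophagy while clearance is blocked. Start with the final night, with free water and close monitoring, and extend only if needed, since 48 hours can cost about 20% of body weight. A response only with fasting gives you induced flux and leaves basal flux unresolved. If neither responds, try leupeptin at 40 mg/kg about an hour before harvest rather than raising the colchicine, since 0.6 mg/kg can be lethal.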